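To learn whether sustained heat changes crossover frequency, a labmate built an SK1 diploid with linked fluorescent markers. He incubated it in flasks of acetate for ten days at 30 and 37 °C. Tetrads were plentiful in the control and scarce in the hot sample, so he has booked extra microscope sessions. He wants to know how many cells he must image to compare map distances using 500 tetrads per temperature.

He should remake the samples on sporulation plates before budgeting microscope time. At 37 °C, SK1 is near its limit, where agar can yield roughly ten times as many asci as liquid. A heat pulse would no longer test sustained heat.

He should grow three colonies separately overnight in 5 mL YPD at 30 °C and take each pellet up in 450 µL sterile water. Each plate, containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, receives 150 µL. Both temperatures need ten days on plates, or the map comparison will confound heat with method.

Next he should scrape a quarter of each lawn into 1 mL water and, within three days, count at least 200 cells twice. If f is the fraction that are four-spored asci, he needs to image about 500/f cells. Heat can increase incomplete asci, so total sporulation would overstate f. The plate advantage rests on few strains, and this count checks it for his own.

Before calculating distances, he must confirm 2:2 marker segregation, since lost fluorescence can imitate crossovers.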